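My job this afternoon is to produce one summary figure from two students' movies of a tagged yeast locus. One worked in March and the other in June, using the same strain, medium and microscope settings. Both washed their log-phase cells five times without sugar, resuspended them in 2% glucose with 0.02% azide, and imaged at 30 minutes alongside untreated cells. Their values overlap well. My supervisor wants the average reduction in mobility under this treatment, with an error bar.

I would keep these sets apart if one student had dosed growing cultures directly, since that slows particles much more than dosing after a wash, possibly through greater acidification. Both followed the same washing procedure, however, so that concern does not apply and I can combine them. For each independent culture, I will calculate 1 − K(treated)/K(untreated) from the diffusion coefficients, using that day's control. Then I will plot those values with their mean and confidence interval, and describe the shared preparation in the legend.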